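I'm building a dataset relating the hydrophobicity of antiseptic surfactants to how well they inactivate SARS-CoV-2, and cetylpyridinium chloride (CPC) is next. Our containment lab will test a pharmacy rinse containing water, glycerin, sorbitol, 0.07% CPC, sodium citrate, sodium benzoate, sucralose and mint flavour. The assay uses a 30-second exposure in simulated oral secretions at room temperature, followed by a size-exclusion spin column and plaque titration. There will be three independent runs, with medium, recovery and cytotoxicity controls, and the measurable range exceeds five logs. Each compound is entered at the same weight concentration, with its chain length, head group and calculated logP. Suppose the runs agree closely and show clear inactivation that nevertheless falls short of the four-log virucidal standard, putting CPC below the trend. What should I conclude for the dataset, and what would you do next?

The result would describe this rinse, and I would not yet assign it to CPC. Your descriptors belong to one molecule, while the assay sees the whole bottle, and close agreement between runs cannot reveal a bias they all share.

The assay itself is an unlikely explanation. A range above five logs leaves room to see four, and your controls cover column losses and damage to the cells. Any CPC slipping through the column would prolong exposure and exaggerate inactivation. Proteins or mucin in the secretions can bind a cationic surfactant, but if every compound meets the same secretions, that is part of the comparison you chose.

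The other ingredients are harder to dismiss. Sucralose is probably inert here, while glycerin and sorbitol could modestly slow mixing or stabilise virions. Benzoate is there as a preservative, but it is also an aromatic anion that can associate with cetylpyridinium and promote micelle formation. Citrate screens the head group's charge, with a similar effect. Mint flavour is oily, and with no other surfactant listed, CPC is probably helping to keep it dispersed. Together these risk leaving much less CPC free to attack the envelope within 30 seconds than 0.07% suggests. I cannot tell the size of that effect from the label, but it could produce a low point that you might mistake for a head group effect or a hydrophobicity cutoff.

Record the value as a formulation result and keep it out of the fit. Then ask the lab to test pure CPC at 0.07%, in the vehicle used for your other compounds, alongside the rinse in the same runs, and enter the pure compound's value. If it rises to the trend, the formulation caused the shortfall. If both remain low, you have good grounds to treat CPC as a real departure under these conditions.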